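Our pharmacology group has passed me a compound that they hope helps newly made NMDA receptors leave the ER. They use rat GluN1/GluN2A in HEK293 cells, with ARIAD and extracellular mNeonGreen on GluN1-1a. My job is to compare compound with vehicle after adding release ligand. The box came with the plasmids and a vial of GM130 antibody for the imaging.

I'll stain unpermeabilized cells for surface mNeonGreen 60 minutes after release, using a far-red secondary. Then I'll subtract background, divide by each cell's own green fluorescence, and normalize to released vehicle controls.

GM130 overlap could make a useful compound look inactive, since this subunit pair normally arrives at the surface with no detectable Golgi buildup along the way.

Experience elsewhere is mixed, so I'll test both measurements on vehicle-treated cells, alongside GluN1/GluN3A, which should gather in the Golgi by 30 minutes.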